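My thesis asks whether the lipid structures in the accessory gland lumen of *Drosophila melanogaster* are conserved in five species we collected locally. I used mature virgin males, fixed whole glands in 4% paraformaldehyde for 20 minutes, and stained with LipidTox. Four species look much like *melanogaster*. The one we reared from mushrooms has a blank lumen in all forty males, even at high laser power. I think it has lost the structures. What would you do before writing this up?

Puncture the glands of the mushroom species and stain them again. A fixed epithelium can keep LipidTox from the secretion in one fly while its relatives stain beautifully. Forty males would carry the same barrier, and more laser power cannot reveal dye that never got in. Until you have tested this, the species is unknown and supports no claim of loss.

1. Fix a new set of mature virgin glands as before. Leave some whole and tear a small hole in the others. Don't use detergent or solvent to gain entry, since either could dissolve what you are seeking.
2. Tear some *melanogaster* glands too. Their structures must survive for a negative to mean anything.
3. Incubate everything for one hour in LipidTox at 1:50 in PBS. Use transmitted light to make sure secretion is still there, and collect images next to the tear.
4. Compare the two species by bright-field and differential interference contrast (DIC), including freshly dissected, living glands. A lumen packed with globules that did not stain hints at an access problem, but visible spheres need not be lipid.
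5. Put another torn set in LysoTracker Deep Red at 1:100 for one hour. This labels the structures through different chemistry, although it is not specific for lipid.

If luminal structures take up LipidTox, the trait is present, and staining confined to torn glands points to restricted entry. If exposed secretion is negative with both dyes and DIC shows nothing like the *melanogaster* structures, score it absent. Word that as "no detectable neutral lipid structures," since polar or finely dispersed lipid could remain, and describe any other material separately. If the tests conflict, stay with unknown.

Show the whole, torn, DIC and LysoTracker results together in your thesis. Little is known about the frequency or nature of this barrier, so readers will need that direct comparison.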